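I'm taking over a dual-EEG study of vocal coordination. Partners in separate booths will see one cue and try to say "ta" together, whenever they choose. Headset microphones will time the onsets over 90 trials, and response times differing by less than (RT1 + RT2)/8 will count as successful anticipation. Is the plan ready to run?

I'm inferring an ability from a number that something else could raise. Wherever that is possible, cases rich in the extra ingredient get undeserved credit. An enzyme can seem to favour methylated pectin when it is probably just cutting that product's shorter chains faster.

My extra ingredient would be haste. If both speakers blurt the syllable immediately, their onsets may coincide simply because reaction times are similar. I'd then label trials as coordinated when neither person had considered the other.

With buttons, racing can win under this rule without any coordination. Even there the reports are mixed, and for speech it is only my suspicion. So I need a pilot first, with some pairs speaking as fast as possible and others trying to coordinate. I'll also rescore speakers who never played together, whom real partners should beat.

If racing pays, I'll narrow the fast margins smoothly, starting from the button-game values. In seconds, A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise, and the untransformed gap must be under (A1 + A2)/8. I'll tell speakers that answering quickly makes the task harder, reveal neither formula nor breakpoint, and pilot again to see whether those constants suit voices.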